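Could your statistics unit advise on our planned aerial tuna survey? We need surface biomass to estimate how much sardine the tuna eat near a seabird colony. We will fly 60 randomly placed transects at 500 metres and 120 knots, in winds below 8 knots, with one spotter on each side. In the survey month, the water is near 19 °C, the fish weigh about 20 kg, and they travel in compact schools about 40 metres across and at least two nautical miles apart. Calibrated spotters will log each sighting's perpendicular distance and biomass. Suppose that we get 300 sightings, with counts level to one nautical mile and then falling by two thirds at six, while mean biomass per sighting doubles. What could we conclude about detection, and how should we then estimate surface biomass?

My first reading is that small schools are being missed at long range, but I need to consider what else separates distant sightings from near ones.

Could schools really be larger or scarcer out there? Random placement of 60 transects makes a systematic relationship with distance implausible. Could distant schools merge into single sightings, lowering counts and raising biomass? Compact 40-metre schools at least two nautical miles apart should remain distinct. Could spotters overestimate distant schools? Calibration weighs against a twofold error, and misjudged biomass would not explain falling counts.

Aircraft avoidance or a substantial blind strip should produce a dip near the line, whereas your counts are level. Light winds also leave few whitecaps to confuse with fish. Submerged schools go unseen, but your target is surface biomass.

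I therefore read the pattern as detection declining with distance, fastest for small schools. At six miles, schools are detected at one third of the near-line rate, while biomass is detected at 1/3 × 2 = 2/3 of that rate. Multiplying overall school density by the raw mean sighting biomass would overestimate the total.

Level counts do leave one thing open, because spotters could miss a constant fraction throughout the first mile. For large surface targets in calm water, I expect that fraction to be small, although complete detection on the line remains an assumption.

I would use standard line-transect distance sampling, fitting a hazard-rate detection function with log school biomass as a covariate out to six miles. Divide each school's biomass by its fitted probability of detection within the strip, sum these values, and divide by the surveyed area, which is total transect length times the full strip width. Scale to the study area and bootstrap whole transects for the interval. With 300 sightings, I am fairly confident this will estimate surface biomass well.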